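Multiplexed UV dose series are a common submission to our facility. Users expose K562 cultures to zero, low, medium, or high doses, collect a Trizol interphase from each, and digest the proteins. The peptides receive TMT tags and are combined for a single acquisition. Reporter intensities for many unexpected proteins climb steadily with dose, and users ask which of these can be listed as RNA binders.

The amount of uncrosslinked protein in an interphase rises when crosslinked complexes are present. A nonbinder can therefore climb with dose, and the zero-dose channel underestimates its background. Combining TMT-tagged peptides comes too late, because the unequal recovery has already happened.

1. Label the current hits "UV-enriched candidates." Neither replication nor repeated extraction removes the bias.

2. Repeat with SILAC, mixing irradiated cells at each dose equally with oppositely labeled, unirradiated cells before extraction. This step matters most, because it gives both populations the same free-protein recovery.

3. Precipitate selectively, since methanol brings down free protein too. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Invert gently and rest for one minute, at least five times. Vortex, pellet, and rinse in 95% methanol. Deplete DNA and repeat, adjusting conditions to keep RNA while reducing RNase-insensitive protein.

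4. Use each mixture's irradiated (CL) and unirradiated (nCL) intensities to calculate bound over free: S/N = (CL − nCL)/(2 × nCL). The bound share is (CL − nCL)/(CL + nCL). Neither measures occupancy in cells.

5. Check purity by dividing summed CL − nCL by summed CL + nCL. A good preparation can approach 90%.

6. Rank by S/N and abundance beside known binders, because even trace proteins reach significance in clean preparations. Distrust scarce proteins or S/N below 1, and require S/N above 3 to compare conditions.

7. Before proteolysis, immunoblot equal aliquots with and without RNase. Attached RNA retards migration, so claim binding only when digestion strengthens the normal-mass band. Here S/N = (treated − untreated)/untreated. Include unirradiated material, nucleolin as a positive control, and β-tubulin as a negative control. Confirm digestion with an RNA stain.

8. Refer absent or unchanged bands for an independent in-cell assay, since excess free protein or poor crosslinking can hide real binding.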